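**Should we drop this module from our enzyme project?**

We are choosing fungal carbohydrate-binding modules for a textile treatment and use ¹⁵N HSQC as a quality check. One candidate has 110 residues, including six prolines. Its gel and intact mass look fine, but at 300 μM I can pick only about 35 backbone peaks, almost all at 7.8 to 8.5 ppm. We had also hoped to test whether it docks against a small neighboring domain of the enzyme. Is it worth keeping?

Rerun the spectrum at about 20 μM with CHAPS before you decide. A properly folded module can give your result if it aggregates. Lines from rigid residues widen roughly in proportion to particle mass, until all you see is flexible segments and any unfolded minority. Neither a denaturing gel nor a routine mass measurement would warn you.

1. Set your target at 110 − 6 − 1 = 103 backbone peaks. Overlap hides some, but 35 is suspiciously few.
2. Dilute a portion and collect far more scans. Sensitivity follows concentration times the square root of scan number, so fully offsetting a fifteenfold dilution takes 225 times as many. Narrower lines may repay part of that. Examine contours close to the noise.
3. Introduce CHAPS, a mild zwitterionic detergent, at perhaps 2, 5 and 10 mM, with pH and temperature matched throughout. These are starting values, and dilution alone may be insufficient.
4. Score both dispersed and total peaks, and use the least detergent that brings you close to 103.

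If plenty of dispersed peaks return, keep the candidate as probably folded. Strong central signals may mean some aggregate remains. If you instead find a nearly full set of sharp, clustered peaks, examine disulfide pairing, cofactors and where you cut the module out.

Handle docking separately, since detergent might suppress it. Mix the ¹⁵N-labeled neighbor with a small excess of unlabeled module in detergent-free buffer. Measure peak heights along with positions, because attachment to an aggregate can wipe signals out. Run a nonbinding domain alongside. To guard against nonspecific sticking, also compare how tightly constructs with and without the module bind that neighbor.

Experience with this procedure is narrow, and I cannot say how often it helps. Size-exclusion chromatography or light scattering will give you an independent view of your own sample.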